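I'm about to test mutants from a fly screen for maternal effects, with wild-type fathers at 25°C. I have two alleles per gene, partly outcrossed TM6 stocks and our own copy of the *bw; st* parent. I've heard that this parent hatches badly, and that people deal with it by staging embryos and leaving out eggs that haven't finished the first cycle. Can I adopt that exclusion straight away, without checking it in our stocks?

No, check first, since your copy may behave differently and counting hatched eggs is cheap. One Zuker copy does hatch only about half its eggs, versus upwards of four-fifths for partly outcrossed TM6 heterozygotes. Most likely those eggs never get beyond first mitosis, whether fertilized or not. In that stock, the exclusion eliminates the controls' staging difference and preserves a later mutant delay.

Start with both controls beside the mutants, scoring 300 to 400 eggs each over several collections at 48 hours. If both do well, use the parent and skip staging.

If your parent is weak, fix at least 150 eggs per cross at 50 and 90 minutes for DAPI and sperm tail staining. Estimate cycles as 1 + log2(nuclei) through cycle 8, then from peripheral nuclei. Show results before and after excluding from every genotype, with the fractions lost. Exclusion throws away mutant effects through cycle 1 and won't tell you how much hatching the mutation costs.

Adopt it if your controls converge, and take genes with two lagging alleles to rescue. If they stay apart, try outcrossing.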